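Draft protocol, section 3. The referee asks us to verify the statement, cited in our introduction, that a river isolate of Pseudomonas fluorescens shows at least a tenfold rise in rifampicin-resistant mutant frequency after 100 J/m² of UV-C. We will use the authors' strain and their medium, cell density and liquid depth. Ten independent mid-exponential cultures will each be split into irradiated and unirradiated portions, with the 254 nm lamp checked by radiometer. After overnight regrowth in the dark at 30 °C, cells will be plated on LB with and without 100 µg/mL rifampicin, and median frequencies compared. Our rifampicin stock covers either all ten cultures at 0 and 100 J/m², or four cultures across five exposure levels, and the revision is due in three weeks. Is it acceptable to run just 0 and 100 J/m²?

The statement we have to verify concerns one strain at one dose, so two exposure levels address it directly. Let's see whether anything that happens to the cells would make the extra levels necessary.

We first grow the cultures, and an early spontaneous mutation could give one of them a jackpot. Splitting each culture gives it its own baseline, and medians across ten resist the odd extreme value far better than medians across four. That favours replication.

Under the lamp, the medium can absorb UV and cells can shade one another, so they may receive less than the radiometer reports. This would justify bracketing the dose if our geometry differed from the authors', but we are matching their medium, density and depth. The same goes for the possibility that mutagenesis peaks at another exposure, since the claim is about this one.

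The lesions can then be repaired, kill the cell or become mutations. Photoreactivation could erase them, but we regrow in the dark. Heavy killing could leave few surviving mutants and make frequencies erratic, yet nothing suggests our killing will differ from theirs, and ten independent cultures are our better defence against that scatter.

During overnight regrowth, mutations are fixed and sensitive RNA polymerase is diluted out, so resistance has time to appear. Resistant cells may grow somewhat more slowly, but we are verifying a frequency after regrowth, and more doses wouldn't remove that effect. At plating, we divide by viable counts on plain LB, which accounts for unequal final densities.

What we give up is the shape of the dose response, which neither the statement nor the referee requires. If we saw less than tenfold, we couldn't say whether another dose would reach it, but we would still have tested the sentence we cited.

So yes, we can be confident in the design as written. We'll run all ten cultures at 0 and 100 J/m² and report the ratio of medians with its confidence interval.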